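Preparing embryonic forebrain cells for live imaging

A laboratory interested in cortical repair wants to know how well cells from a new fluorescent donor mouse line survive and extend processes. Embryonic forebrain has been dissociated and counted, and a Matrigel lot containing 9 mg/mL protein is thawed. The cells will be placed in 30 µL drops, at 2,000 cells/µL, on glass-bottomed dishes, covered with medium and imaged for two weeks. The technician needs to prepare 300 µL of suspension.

Choose the matrix concentration by asking what will hold the cells in place. When fetal cells are packed at about 500,000 per µL into a small cortical cavity, roughly 1 part Matrigel to 4 parts medium sets adequately, although it probably falls below the usual threshold for a firm gel. Richer mixes there can produce uneven grafts with gaps against the host. Evidence for that exception is limited and differs between laboratories, so anyone filling cavities should check neighboring dilutions with their own lot.

These drops, however, stand on glass. They have no host border to meet and no walls to lean on, and the cells are too sparse to lend support. The gel must keep its own shape through two weeks of feeding, so the ordinary minimum of 3-4 mg/mL applies. Equal parts of Matrigel and cell suspension give 4.5 mg/mL.

1. Keep the Matrigel, tubes and tips cold, and warm the dry dishes to 37 °C.
2. Calculate the cell requirement, which is 300 µL × 2,000 cells/µL, or 600,000 cells.
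3. Pellet those cells gently and resuspend them to 150 µL in cold medium.
4. Add 150 µL of Matrigel and mix slowly to avoid bubbles. Record the lot and the final protein concentration.
5. Place each 30 µL drop in the center of its dish.
6. Leave the dishes in a humidified incubator at 37 °C for about 30 minutes.
7. Run warm medium down the side of each dish until the dome is covered.
8. Inspect the domes the next day and after the first feeding. They should remain attached, with sharp edges and cells at several depths.

If the domes slump or break up, confirm that they had time to set, and then raise the Matrigel fraction.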